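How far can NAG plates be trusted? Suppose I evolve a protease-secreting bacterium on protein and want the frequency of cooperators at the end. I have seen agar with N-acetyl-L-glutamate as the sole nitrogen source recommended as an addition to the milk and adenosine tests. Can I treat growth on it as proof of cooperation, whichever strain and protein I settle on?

No. It is an established screen for RpoS loss in *Pseudomonas aeruginosa* PAO1 on casein, and even there some partial mutants pass it.

It is well worth having in that system. Without it you count rpoS mutants as cooperators, since they look normal on milk and adenosine, and within three weeks that can mean misclassifying around a quarter of the population. Lacking the aminopeptidase PaAP, they grow poorly alone, yet they outgrow cooperators when rare. Their failure on NAG is an empirical marker, though, so I would not bank on it in another strain or medium without a check.

For PAO1 on casein, proceed like this.

1. Patch all isolates onto milk, adenosine and ammonium-free M9 agar containing 0.5% NAG and 0.5% sodium pyruvate. Always include the ancestor and its rpoS null.

2. Allow 24 hours at 37°C. Weak or absent growth on NAG suggests RpoS loss, and excludes the isolate from your cooperator tally regardless of its halo.

3. Catch partial mutants with 18 hours in liquid NAG, starting at an OD600 of 0.05. Expect wild type above 1 and almost no growth from nulls. Partial mutants can come in near 0.2.

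4. Sequence rpoS in a few deficient isolates. Culture them for 24 hours in M9 with 1% caseinate as the only carbon source, singly and at 1:99 with a cooperator, with some triple positives as controls. Match partners for psdR, whose loss speeds growth on casein. Cheaters do poorly singly and overtake their partner's growth rate when mixed.

If you choose any other strain or protein, begin with about 90 late, halo-positive isolates on NAG beside both controls, and investigate failures as in step 4. Keep the plate if it tells the controls apart. If it cannot, sequence rpoS and test solo growth on your protein instead.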